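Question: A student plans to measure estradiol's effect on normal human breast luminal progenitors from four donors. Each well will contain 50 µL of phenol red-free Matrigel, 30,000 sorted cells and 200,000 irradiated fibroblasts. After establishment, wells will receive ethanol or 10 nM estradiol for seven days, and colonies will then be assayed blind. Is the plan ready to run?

Model answer: The sole comparator contains an addition whose own effect goes unmeasured. If such an addition mimics the treatment, part of the real response vanishes from the comparison. Thus high doses of D-serine, which unaccountably prolong yeast survival, make a misleading baseline for the benefit of L-serine.

Here the addition is the fibroblasts, and estradiol could wrongly be judged unimportant. They can nearly double progenitor frequency, probably obscuring a twofold hormone response so that only about 13% shows.

The student should revise the main comparison to use 50,000 progenitors per well without feeders, at which density they can persist. Evidence across laboratories is mixed, so vehicle frequency should be checked against input. Responsiveness should be judged from PGR, GREB1, H19 and ESR1 together at 24 hours, optionally also on day seven. Although PGR normally increases, no culture should be excluded just because PGR and TFF1 do not.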